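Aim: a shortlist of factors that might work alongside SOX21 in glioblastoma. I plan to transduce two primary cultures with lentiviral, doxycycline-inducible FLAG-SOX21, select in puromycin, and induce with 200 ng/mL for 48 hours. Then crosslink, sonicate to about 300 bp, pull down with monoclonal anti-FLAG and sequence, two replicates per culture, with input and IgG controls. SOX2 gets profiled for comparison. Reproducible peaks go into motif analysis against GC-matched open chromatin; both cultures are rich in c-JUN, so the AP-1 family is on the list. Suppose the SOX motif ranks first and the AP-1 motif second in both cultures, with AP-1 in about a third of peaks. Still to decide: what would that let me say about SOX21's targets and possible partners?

My first question is what separates the FLAG pull-down from its controls, apart from SOX21. One difference is the antibody's binding site, so any cross-reaction with an AP-1 protein would not cancel against IgG or input. But to explain a third of the peaks, a monoclonal against a short tag would have to recover that unrelated protein quite efficiently. I have no reason to expect that, and abundant c-JUN doesn't create such affinity. The top-ranked SOX motif also says the pull-down is mainly finding the intended protein. Uninduced cells would be a direct check, but I consider this unlikely.

Then I wonder about the motif comparison. Open chromatin turns up readily in ChIP, and glioblastoma enhancers are full of AP-1 sites. Against the whole genome, that alone could put AP-1 second. Here the background is already open and GC-matched, so much of that bias should cancel. Some would remain if my peaks were mostly strong enhancers and the background mostly promoters, so I'd draw it from these cultures and check that promoter distance and accessibility are similar. The informative number is how far one third exceeds that background.

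Finally, induced SOX21 may occupy weaker sites than the native protein does. That limits claims about individual endogenous targets, but matters little for a shortlist. SOX2 helps here, because shared AP-1 enrichment would suggest a feature of SOX-bound enhancers generally.

So I could say that induced SOX21 reproducibly occupies these regions, probably largely through its own motif, and that a substantial subset also carries AP-1 sites. AP-1 belongs on the shortlist, with c-JUN a sensible first candidate, although the motif cannot distinguish family members. Nearby genes are candidate targets. To establish regulation or partnership, I'd follow with expression after induction, c-JUN ChIP, and co-immunoprecipitation or AP-1 perturbation.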